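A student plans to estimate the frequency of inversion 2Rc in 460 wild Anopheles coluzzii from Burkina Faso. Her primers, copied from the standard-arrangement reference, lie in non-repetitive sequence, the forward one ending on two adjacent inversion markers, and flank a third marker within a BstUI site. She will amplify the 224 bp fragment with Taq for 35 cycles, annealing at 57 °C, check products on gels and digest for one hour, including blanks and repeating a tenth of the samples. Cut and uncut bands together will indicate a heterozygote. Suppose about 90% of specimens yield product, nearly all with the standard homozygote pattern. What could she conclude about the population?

Let's draw both chromosomes and put the forward primer on each. It was copied from the standard arrangement, and its 3′ end sits on two inversion markers. On a standard chromosome it matches perfectly. On an inverted one, its last two bases will usually be mismatched. Taq cannot proofread them away and extends such an end very poorly, so we have effectively built an allele-specific PCR.

Now we run the three genotypes through it. Standard homozygotes amplify and give the standard pattern. Heterozygotes amplify almost entirely from their standard chromosome, so they give that pattern too. Inverted homozygotes mostly give nothing. Could 35 cycles at 57 °C rescue the inverted copy? It might yield a faint product when alone, but in a heterozygote even a tenfold handicap would make it easy to miss, and a double terminal mismatch should cost much more. Blanks will be clean and repeats will agree, because the error is built into the primer.

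Next we look at the 10% that failed, about 46 mosquitoes. We might blame poor DNA, but if they are all inverted homozygotes and mating is random, the inversion frequency is the square root of 0.10, or roughly 0.32. We would then expect about 200 heterozygotes hidden among the 414 apparent standards. That is only an illustration, since some failures will be technical, but it shows that a common inversion could produce exactly these gels.

So she cannot conclude that 2Rc is rare or absent, only that about 90% of specimens carry at least one standard-like allele. She should move the forward primer to sequence conserved in both arrangements, validate it on known karyotypes including heterozygotes, and retype all 460. Amplifying a control locus from the failures and sequencing across the old primer site in a subset would quickly confirm the dropout.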